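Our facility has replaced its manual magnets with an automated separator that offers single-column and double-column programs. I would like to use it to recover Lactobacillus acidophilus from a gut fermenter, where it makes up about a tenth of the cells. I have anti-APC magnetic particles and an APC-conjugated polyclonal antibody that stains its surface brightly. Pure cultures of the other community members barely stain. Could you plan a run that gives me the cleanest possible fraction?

The usual choice would be the double-column program, but a second pass mainly removes loose cells. Other species can adhere directly to your target, so they are likely to be retained on both columns despite your antibody's specificity. Release them with trypsin before the instrument takes up the sample.

1. Stain with your antibody for 15 minutes at room temperature, then wash, spinning at 13,000 × g for 5 minutes.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Mix in 10 µL anti-APC particles and leave for 15 minutes at 4 °C.
3. Wash with separation buffer using the same spin. Draw off all the liquid, since leftover serum inhibits the enzyme.
4. Suspend the cells in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. This is the decisive step, because it can detach neighbours while sparing both fluorescence and magnetic capture.
5. Run a single-column positive selection on a primed column, with three buffer washes or the nearest setting. Save the negative fraction.
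6. Elute with the magnet withdrawn, in 500 µL if the instrument allows it.

Experience with this digestion is limited to one strain and one antibody, so leave half of your first labelled sample undigested. Examine the positive and negative fractions of both halves by cytometry, setting gates with pure cultures to allow for dim off-target staining. You want fewer non-fluorescent events in the digested eluate with similar target recovery. If you lose target, digest for less time.

Finally, confirm surface staining under the microscope, and plate and sequence the eluate. A cytometer scores a target with an attached neighbour as one positive event, so it cannot establish purity alone.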